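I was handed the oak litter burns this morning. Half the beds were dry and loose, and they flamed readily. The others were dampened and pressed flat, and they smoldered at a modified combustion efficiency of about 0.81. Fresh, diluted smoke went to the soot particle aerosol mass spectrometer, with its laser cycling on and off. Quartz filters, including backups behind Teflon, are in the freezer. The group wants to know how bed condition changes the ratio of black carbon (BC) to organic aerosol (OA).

Most people would start by adding up every carbon cluster, and that was my instinct too. But the damp beds send organic-rich particles into a 1064 nm laser, which probably chars some of that material. I would be crediting the fire with carbon made in the instrument, and could be ten times too high.

Could I use the familiar C₁⁺–C₅⁺ sum? No, because C₅⁺ is the biggest piece of the excess. Subtracting laser-off spectra fails too, since the extra ions appear only with the laser on. They really are carbon ions, so no fit will reject them. I have to stop at C₄⁺, for dry and damp beds alike.

I will still fit through C₂₅⁺ at high resolution, splitting C₅⁺ from C₂H₄O₂⁺ at m/z 60. Organics interfere at C₁⁺, so I will estimate it as C₃⁺ times our calibrant's C₁⁺/C₃⁺ ratio. With signals in nitrate-equivalent mass, BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), where CE is collection efficiency. I must redo RIE, the relative ionization efficiency, on those four ions.

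My denominator will be OA from the same laser-on intervals. It can run a third or so above laser-off OA, so I cannot swap them.

Next I will graph Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. If the pressed beds approach 0.9 with C₅⁺ standing out, I will suspect the artifact.

Charring is an inference, and the cutoff has only narrow support, for BC/OA alone. I will therefore send filters from both bed types for thermal-optical elemental and organic carbon (EC and OC), subtract the backup quartz OC, and calculate EC/(1.8 × OC), using our own OA/OC instead of 1.8 if we have it. I expect either sum to come close for the loose beds, but only the short sum for the pressed ones.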